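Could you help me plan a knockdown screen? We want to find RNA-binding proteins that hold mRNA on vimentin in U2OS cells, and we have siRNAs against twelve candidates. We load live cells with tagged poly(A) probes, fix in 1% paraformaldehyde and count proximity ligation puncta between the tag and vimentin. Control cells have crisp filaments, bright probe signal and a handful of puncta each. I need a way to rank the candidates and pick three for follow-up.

Each punctum arises when antibodies bind a probe tag and nearby vimentin, and ligation and amplification then succeed. Your counts therefore reflect sample preparation as well as biology. Paraformaldehyde can lower them despite crisp staining, even in cytoskeletal buffer, leaving little room to detect a knockdown effect.

Settle that before ranking anything. Your probes bind while the cells are alive, which frees you to fix for vimentin. After 15 minutes of recovery in medium, give 10 minutes of cold methanol and 2 minutes of cold acetone. Expect more puncta without a noticeable drop in probe signal.

This is not established for every antibody or line, so run it twice beside your present protocol, with about 30 cells per fixative. In both arms, include untagged probes and a 4-hour treatment with 6 mM acrylamide, each of which should leave almost no signal. Adopt the preparation with the most specific puncta, provided RNA and filaments survive.

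Then screen with that preparation, divide puncta by probe volume in each cell, and rank candidates by their reproducible decrease from the nontargeting control.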